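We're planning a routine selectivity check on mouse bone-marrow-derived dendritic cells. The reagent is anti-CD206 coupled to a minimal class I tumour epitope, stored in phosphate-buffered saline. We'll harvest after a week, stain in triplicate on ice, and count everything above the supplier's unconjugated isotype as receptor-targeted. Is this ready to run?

Your reagent and its control differ in two ways: specificity and an attached piece. Joining something to a protein can change where it binds, by covering one surface or providing another. Tau, for instance, can lose its ability to bind cells when an enzyme is fused to one end, probably through masking.

Your attached piece is the epitope. If it sticks to cells, the bare isotype won't reveal that, and you'll overestimate targeting.

There is a specific reason to check. The minimal ovalbumin epitope on anti-DEC205 binds splenic dendritic cells even on ice, so receptor-negative cells stain and blockade is incomplete. The evidence is narrow, and your peptide may differ. Add cargo-free anti-CD206 and an isotype with matching peptide loading, and examine receptor-high and receptor-low cells at a subsaturating dose. Give separate tubes 15 minutes with 100 µg/ml unlabelled antibody, 15 µM free epitope, or both. If the isotype conjugate stains and free epitope suppresses it, try a longer peptide or a genetic antigen fusion, and confirm that its staining is fully receptor-blockable.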